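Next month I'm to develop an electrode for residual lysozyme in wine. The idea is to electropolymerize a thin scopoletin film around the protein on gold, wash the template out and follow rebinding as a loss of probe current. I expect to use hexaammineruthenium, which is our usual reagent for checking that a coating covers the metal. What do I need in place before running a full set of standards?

First I need evidence that my probe responds to rebinding on the washed film. The coverage check can't supply that. Some thin imprinted coatings shut out several probes until extraction, then clearly hinder just one. If that happened here, I could get a flat hexaammineruthenium calibration and discard a film that binds lysozyme. Charge is no safe shortcut either, since an anionic probe can be the best choice even for an acidic film.

So I'll need ferricyanide and ferrocenedimethanol too, plus electrodes coated without protein. I'll take cyclic voltammograms of all three probes on both electrode types at four stages: bare, polymerized, extracted and incubated. Some incubations will contain no lysozyme. For each, I'll divide the current lost during incubation by the post-extraction current.

Equal losses on the controls would send me back to the film recipe. Bare-gold currents for every probe would call for a milder wash, while continued blocking of all three would suggest trying fewer cycles or longer extraction. I'll run the standards with whichever probe best separates the imprinted response from both controls, whatever its charge.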